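A tool aimed at a whole population usually misses some members, and treating them as reached distorts the conclusion. I have been reading about two examples.

In developing mouse cortex, people trace neurons that project to lower brain regions and assign the unlabelled remainder to another class. Small injections miss the earliest-born group, which gets misfiled, so the apparent birth order can reverse.

In cultures given three or more plasmids, one marker is taken to vouch for all. For unknown reasons, many marked cells don't express the full set, so output per fully expressing cell is understated. Both methods assume coverage without counting it.

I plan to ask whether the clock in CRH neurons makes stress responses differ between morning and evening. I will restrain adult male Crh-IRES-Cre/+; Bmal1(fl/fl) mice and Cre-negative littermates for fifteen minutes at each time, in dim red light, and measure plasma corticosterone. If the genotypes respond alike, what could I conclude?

My genotyping would vouch for deletion much as that marker vouches for the plasmids. Neurons retaining BMAL1 would be my misfiled group, except that they would also go on driving hormone release, so relabelling cells afterwards couldn't rescue me. I could wrongly dismiss a clock that I had never removed.

One Crh-IRES-Cre copy can leave BMAL1 in paraventricular CRH neurons and daily corticosterone rhythms normal, presumably because recombination is incomplete. Other labs' results are mixed, and the consequence for stress responses is my suspicion. I will intercross the mutants, co-stain CRH and BMAL1 at both Cre doses, and use Crh(Cre/Cre); Bmal1(fl/fl) mice once loss is confirmed. Crh(Cre/Cre); Bmal1(+/+) mice will undergo the same restraint, to reveal any effects of the knock-in itself.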